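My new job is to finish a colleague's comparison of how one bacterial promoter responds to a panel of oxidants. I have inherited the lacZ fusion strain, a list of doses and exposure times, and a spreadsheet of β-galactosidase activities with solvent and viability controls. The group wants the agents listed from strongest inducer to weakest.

Ordinarily I would divide treated activity by control activity and sort the column, but that assumes every agent leaves the reporter working. Oxidants can disable LacZ or slow its synthesis, each to its own extent, so I might partly be sorting by gentleness. Living cells can contain dead enzyme, and solvent controls never meet the oxidant, so neither control reassures me.

I need transcripts, then. I will grow three independent cultures and take RNA and extract from each flask. Quantitative RT-PCR will cover lacZ, the native gene and 16S rRNA, whose steadiness I must confirm, with controls lacking reverse transcriptase. If amplification is close to perfect, my fold change is 2^(ΔCt control − ΔCt treated), where ΔCt is target Ct minus reference Ct.

Can I salvage the spreadsheet? I will incubate ready-made enzyme with each dose or solvent for the listed time, leaving reductant out until the assay. I will also treat an operator-deleted fusion and see whether activity sinks relative to lacZ mRNA. Only doses clearing both checks remain usable, and mRNA wins any disagreement.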